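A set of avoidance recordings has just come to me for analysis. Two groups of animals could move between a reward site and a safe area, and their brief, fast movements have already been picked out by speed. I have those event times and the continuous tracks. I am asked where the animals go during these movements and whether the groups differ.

Each event may be just the fastest part of a longer trip, with its origin and destination lost below the threshold. A "safe area only" label therefore wouldn't tell me that the animal stayed there. Before comparing groups, I'll include about one second of track before and after each event and reclassify it as reward, safe, both or neither, checking that margin against video. I'll report both versions, using the original labels to say where animals move fast and the extended ones to say where they travel.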